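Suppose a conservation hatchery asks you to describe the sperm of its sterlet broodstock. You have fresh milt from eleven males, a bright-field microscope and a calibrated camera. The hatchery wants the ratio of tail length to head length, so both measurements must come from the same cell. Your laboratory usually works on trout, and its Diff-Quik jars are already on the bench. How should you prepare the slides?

The choice of stain matters most here, and I would start with Spermac. In the related Russian sturgeon, Diff-Quik enlarges sperm heads even though they have been fixed. Dips of a few seconds preserve the head but barely show the tail, while a minute per solution gives a badly swollen head and a tail that is still faint. Plain eosin also trades poor outlines for swelling. Both terms of your ratio could therefore be wrong, however uniformly you treat the slides.

Begin with just a few smears. Stand them in the Spermac fixative for 5 minutes, then let them air-dry for 15 minutes at 37 °C. Stain for 1 minute in solution A and wash in tap water. Do the same with B, and again with C. Once the slides have dried in air, photograph them at 1000×.

Now pause, because support for this recipe is narrow and does not extend to sterlet. Compare your stained heads with unstained cells from the same milt, or with electron microscopy values for sterlet. Russian sturgeon have heads about 8 µm long and tails a little over 50 µm, but your species need not match. If stained heads are rounder or much wider than your reference, suspect swelling. If tails are much shorter, suspect unstained tips. Should a change of timing cure one fault only to produce the other, try a different stain.

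When the preparation passes, process the remaining smears and measure about 30 cells from each male. Put the acrosome in the head length and the midpiece in the tail length, making sure your reference does likewise. You may see a filament projecting from some heads. It marks a reacted acrosome, and those cells should be recorded separately. Finally, divide each cell's tail length by its own head length and summarize the ratios by male.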